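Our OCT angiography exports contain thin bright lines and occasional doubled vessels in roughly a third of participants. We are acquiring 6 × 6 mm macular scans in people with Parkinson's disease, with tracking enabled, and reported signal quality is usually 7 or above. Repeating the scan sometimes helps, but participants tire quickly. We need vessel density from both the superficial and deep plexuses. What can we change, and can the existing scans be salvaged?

These are motion artifacts. Saccades produce the bright lines, and imperfect registration doubles vessels. The quality score can stay high despite both.

Shortening acquisition should help most. Use the fastest available pattern, or 3 × 3 mm if parafoveal density answers your question, but don't pool densities across patterns. Keep tracking on, run angiography first, instill artificial tears, and use a larger fixation target. Support the arms and feet, and steady the head. Watch the participant: head movement calls for better support, while a still head suggests fixation trouble. Book a consistent time when medication is working but dyskinesia is minimal. Inspect immediately and allow two repeats at most, with rests.

Many existing scans should be usable. Have masked graders apply a fixed rule, such as excluding scans with more than 10% of the analysis area affected. Mask isolated lines out of both plexuses before thresholding, and calculate density over the remaining area. Exclude regions with doubled vessels, since destriping filters cannot repair them. Check segmentation and apply projection removal consistently for the deep plexus.

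If too few survive, use a smaller common region or the fellow eye. Motion can bias density and may track disease severity, so report exclusions by group and severity, and repeat the analysis using only clean scans.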